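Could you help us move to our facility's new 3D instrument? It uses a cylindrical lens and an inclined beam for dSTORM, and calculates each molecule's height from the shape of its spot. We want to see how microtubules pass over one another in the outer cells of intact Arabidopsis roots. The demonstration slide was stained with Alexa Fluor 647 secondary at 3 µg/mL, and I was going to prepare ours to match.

Work out a much lower secondary concentration first. Your inclined beam must reach beyond the wall, so it will excite dye outside the focal plane. Densely stained bundles also emit overlapping flashes, and the lens stretches each spot, making overlap more likely. At 3 µg/mL you may recover neither heights nor filaments.

Prepare four batches, all with primary near 1 µg/mL. Give them F(ab')2 secondary at 0.02, 0.04, 0.1 or 0.4 µg/mL for three hours at 37°C, then wash and postfix. Image them identically, just below the critical angle.

Rank the batches by localization precision, using an estimate that includes background and suits astigmatic spots. Adopt the best one in which you can still follow filaments through a crossing. Around 0.04-0.1 µg/mL is a reasonable expectation. Merged spots and haze call for less antibody, whereas interrupted filaments suggest too little label or structural damage.

That range has a narrow basis, and labs disagree on how well it transfers. Confirm it on this instrument, and measure axial precision separately.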